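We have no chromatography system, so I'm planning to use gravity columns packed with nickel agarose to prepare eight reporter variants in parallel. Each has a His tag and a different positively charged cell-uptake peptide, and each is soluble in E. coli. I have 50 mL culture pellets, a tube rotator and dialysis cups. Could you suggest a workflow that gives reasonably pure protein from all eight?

Build the workflow around an overnight sarkosyl treatment. Positively charged fusions often escape nickel resin, perhaps because their tags are obscured, and gravity columns rely on the same binding as pumped ones. Rapid processing and DNA removal may not recover that loss.

Lyse each pellet in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. To every 4.5 mL of lysate, debris included, add 0.5 mL of 2% sarkosyl in the same buffer. Rotate slowly for 15–18 hours at room temperature. Only then spin at 15,000 × g for 45 minutes at 4°C and pass through 0.45 and 0.22 µm filters.

Load, wash with the Tris and salt buffer, and elute with imidazole steps up to 500 mM, each containing 0.2% sarkosyl. Dialyze into detergent-free buffer.

The reporters should remain folded, but step elution is my adaptation of a gradient procedure tested on few proteins. Pilot one variant with and without treatment, blotting the unbound fractions and checking signal per mole, before committing all eight.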